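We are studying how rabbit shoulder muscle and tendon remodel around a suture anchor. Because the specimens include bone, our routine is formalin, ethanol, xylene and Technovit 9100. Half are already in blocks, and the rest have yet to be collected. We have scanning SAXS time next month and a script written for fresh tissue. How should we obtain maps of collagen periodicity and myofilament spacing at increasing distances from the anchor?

Plan for the blocks to give muscle peaks but possibly no collagen peaks. After Technovit 9100, the collagen reflections can disappear completely, while the muscle (1,0) and (1,1) reflections persist, broadened, at about 1.4 times native q. Mechanical strength and the response to ethanol alone would both mislead you. Your script could therefore miss the muscle and fit noise as collagen.

1. Reserve soft tissue from the remaining specimens for the collagen period. Keep it in formalin alone if possible. Paraffin after brief fixation is an alternative, with weaker peaks and a period about 2% shorter.
2. Scan an unprocessed piece, since even fresh muscle can lack peaks, and a piece removed after xylene. Together they will locate any loss.
3. Run a pilot on a block cut to your intended thickness. The guidance comes from limited bovine material around 1 mm thick, so rabbit may differ, and thin sections may scatter too weakly.
4. Divide your reference muscle positions by 0.7. Typical native values of 0.17 and 0.30 nm⁻¹ suggest starting around 0.25 and 0.43 nm⁻¹.
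5. Adjust these starts on summed equatorial sectors. Then fit each pixel with two Gaussians and a background, allowing plenty of freedom in centre and width.
6. Accept the assignment if the centres have a ratio close to √3 and the scattering runs perpendicular to the fibres. Convert with d = 2π/q and describe the spacings as altered by processing.
7. Sum meridional profiles over the tendon and inspect q = 2πn/D for D of about 64–67 nm. If no peaks appear, record the period as unmeasurable. Do not use collagen peaks to outline the tendon or infer degradation near the anchor.
8. Wherever collagen peaks do remain, fit orders five and six, since order three can overlap muscle. A raised sixth-to-fifth intensity ratio points to dehydration.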